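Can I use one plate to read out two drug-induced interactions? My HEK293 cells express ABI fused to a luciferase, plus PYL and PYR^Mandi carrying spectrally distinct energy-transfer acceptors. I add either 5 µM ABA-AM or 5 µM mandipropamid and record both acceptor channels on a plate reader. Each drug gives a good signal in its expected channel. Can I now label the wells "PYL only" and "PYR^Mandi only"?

The "PYL only" label is unsafe. Although described as ABA-insensitive, PYR^Mandi can bind ABI weakly at 5 µM ABA-AM, even with PYL competing. Mandipropamid does not detectably activate PYL, so the cross-talk runs one way.

Correct for spectral overlap, then compare both channels with vehicle wells for each drug. Titrate ABA-AM downward until the PYR^Mandi signal is tolerable and the PYL signal remains useful. Try 200 nM, where you can expect off-target binding below about 10%. That guidance rests on limited COS-7 evidence, so confirm it on your own plates.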